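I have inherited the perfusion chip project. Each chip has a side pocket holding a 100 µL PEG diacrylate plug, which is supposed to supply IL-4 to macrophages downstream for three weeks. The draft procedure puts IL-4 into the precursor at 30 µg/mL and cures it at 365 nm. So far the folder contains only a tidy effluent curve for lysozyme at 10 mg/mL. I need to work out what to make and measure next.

An effluent curve comes from protein that survives the cure, stays unattached and then diffuses out. Radicals probably damage or tether a limited amount. The lysozyme could spare that amount, but my IL-4 is about three hundred times more dilute, and I could recover just a percent or two, or less. So my main decision is to keep IL-4 away from the cure. I will also need negative charge in the plug to hold this positively charged protein beyond the first few days.

First I will dissolve 0.5% w/v Irgacure 2959 in PBS at 70 °C in the dark. Once it cools, I will add 10% 4 kDa PEG diacrylate and 5% 3-sulfopropyl acrylate potassium salt, then cure blank plugs for ten minutes at 365 nm without oxygen.

Each plug gets five days in 5 mL PBS at 37 °C. They will gain over half their weight, so I must leave room in the pocket. I will sterilise them, rinse three times, and only then soak each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Uptake is what I offered minus what remains in the soak and any later rinses, corrected for losses in a tube with no plug.

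For a baseline, I will keep some plugs in 2 mL of serum-containing medium, changed fully at 2, 4 and 6 hours, daily to day five, then every two to five days. Summing concentration times collected volume and dividing by uptake gives the fraction released.

I cannot assume the same duration under flow, so I will also compare chip effluent with what the macrophages need. Soak concentration adjusts dose, and charged monomer adjusts duration. Finally, I will check that late samples induce CCL18 and CCL22, alongside equally concentrated fresh IL-4 and medium from blank plugs.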